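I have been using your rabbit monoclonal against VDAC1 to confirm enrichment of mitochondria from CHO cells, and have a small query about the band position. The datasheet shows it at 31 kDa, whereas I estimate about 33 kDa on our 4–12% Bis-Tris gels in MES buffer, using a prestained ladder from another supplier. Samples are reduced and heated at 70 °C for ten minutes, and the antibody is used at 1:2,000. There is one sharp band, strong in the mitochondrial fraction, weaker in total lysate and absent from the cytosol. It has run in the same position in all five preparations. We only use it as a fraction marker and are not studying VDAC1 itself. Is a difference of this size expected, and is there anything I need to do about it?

Yes, a difference of this size is expected, and you don't need to change anything. An estimate of 33 kDa for a 31 kDa protein is well within the normal accuracy of SDS-PAGE.

Two things probably account for it:

- Prestained ladders give approximate sizes, because the attached dye alters migration, and different suppliers' ladders often disagree by a few kDa.
- Proteins and markers run slightly differently in Bis-Tris gels with MES than in other systems, such as Tris-glycine, and the datasheet blot may have used different conditions.

The pattern you describe is more informative than the exact size. A single sharp band that is enriched in mitochondria, weaker in total lysate, absent from cytosol and consistent across five preparations is just what VDAC1 should give. Your sample heating and 1:2,000 dilution are clearly working, and no further validation is needed for use as a fraction marker.

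When preparing figures, use the ladder supplier's apparent sizes for Bis-Tris with MES if they list them, as these can differ from the default values. Mark the ladder positions as they ran, label the band VDAC1, and carry on with your current protocol.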